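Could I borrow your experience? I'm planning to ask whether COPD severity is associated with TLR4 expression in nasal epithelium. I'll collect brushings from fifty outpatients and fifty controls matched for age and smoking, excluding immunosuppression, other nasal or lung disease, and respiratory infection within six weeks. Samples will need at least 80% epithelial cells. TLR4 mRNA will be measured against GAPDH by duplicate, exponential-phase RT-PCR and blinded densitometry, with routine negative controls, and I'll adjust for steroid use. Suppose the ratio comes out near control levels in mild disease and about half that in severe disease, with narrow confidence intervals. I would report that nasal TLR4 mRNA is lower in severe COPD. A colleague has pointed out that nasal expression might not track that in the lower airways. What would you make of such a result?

A spurious halving would require something that acts differently on severe cases and on TLR4 relative to GAPDH. The brush comes first, since it collects leukocytes and blood along with epithelium. Myeloid cells are rich in TLR4, so even a minority could contribute appreciably. However, controls and mild cases would need consistently more of them than severe cases. The 80% threshold limits that imbalance, and inflammation in severe disease would more likely raise the ratio.

The remaining handling offers little scope for such a bias. Any anesthetic or collection medium contacts the cells too briefly to be likely to alter expression much. Tubes, lysis reagent and reverse transcriptase can affect yield, but do so similarly across groups. Carried-over DNA can amplify GAPDH pseudogenes, which no-RT controls would reveal. Gel stain and imaging can compress strong bands, but with comparable GAPDH signals this would tend to shrink a difference. None of these plausibly produces a twofold fall confined to severe disease.

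The colleague's point concerns the sampling site. Nasal and bronchial expression could indeed diverge, which would matter if the nose were being used as a proxy for the lung. Here both the question and the conclusion concern the nose, so even complete divergence would leave the finding intact.

The result supports the proposed report: nasal epithelial TLR4 mRNA, relative to GAPDH, is about 50% lower in severe COPD and near control levels in mild disease, after the stated matching and adjustment. It is an association, and extending it to the lower airways would require paired bronchial samples.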